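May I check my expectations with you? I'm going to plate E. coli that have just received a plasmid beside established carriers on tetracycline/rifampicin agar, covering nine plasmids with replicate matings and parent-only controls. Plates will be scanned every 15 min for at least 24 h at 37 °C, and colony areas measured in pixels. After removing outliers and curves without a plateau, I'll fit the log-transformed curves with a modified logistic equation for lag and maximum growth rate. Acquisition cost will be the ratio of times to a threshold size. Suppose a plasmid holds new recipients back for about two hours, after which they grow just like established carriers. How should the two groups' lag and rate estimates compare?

Let's start with what the scanner sees: area, once a colony contains many thousands of cells. A two-hour hold-up is over well before then, so we see its consequence as later appearance. Our fitted lag includes that invisible growth in both groups, but the shared part cancels in the difference.

Could the fit turn a delay into a rate change? If we slide a curve two hours to the right, taking logs leaves its shape intact, and the lag parameter absorbs the shift. An imperfect logistic model misfits both curves equally. To get a false rate difference, we would need different shapes or coverage, say from unequal crowding or a truncated plateau. With comparable colony densities and scans that reach the plateau, that should be small. If there were no hold-up, we would see the curves overlap, and the parent-only plates check that we are following real recipients.

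So we should expect new recipients to have a fitted lag about two hours longer and essentially the same maximum growth rate, with 15-minute scans easily resolving the shift. Our threshold-time ratio will exceed one: for illustration, 14 hours against 12 gives about 1.17.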